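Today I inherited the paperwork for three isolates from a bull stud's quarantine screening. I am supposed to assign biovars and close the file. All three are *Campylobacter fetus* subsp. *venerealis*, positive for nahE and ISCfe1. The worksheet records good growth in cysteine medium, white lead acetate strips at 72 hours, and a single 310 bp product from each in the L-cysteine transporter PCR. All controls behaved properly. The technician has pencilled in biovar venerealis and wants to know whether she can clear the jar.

Would waiting tell me anything? If the white strips were all I had, I would reread them at five days and send lasting negatives for PCR, because about one intermedius isolate in five shows nothing on day three.

Here, though, the transporter result is already on the sheet. The 310 bp product marks the partial deletion, whereas a slow intermedius would give 714 bp. The pencilled call is right. I'll report all three as biovar venerealis, cite the PCR and the 72-hour reading, and tell her to clear the jar.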